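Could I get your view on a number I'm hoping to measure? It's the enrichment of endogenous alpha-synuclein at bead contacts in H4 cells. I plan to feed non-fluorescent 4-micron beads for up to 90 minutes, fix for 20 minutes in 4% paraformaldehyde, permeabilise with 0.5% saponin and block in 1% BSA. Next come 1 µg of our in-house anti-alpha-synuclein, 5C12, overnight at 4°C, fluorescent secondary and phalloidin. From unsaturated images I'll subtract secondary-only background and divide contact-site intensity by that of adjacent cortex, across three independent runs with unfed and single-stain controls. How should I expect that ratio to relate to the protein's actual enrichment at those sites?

Your ratio compares two regions of the same cell, so antibody concentration, illumination and overall staining efficiency largely cancel. What matters is anything that acts differently at the bead.

One possibility is that 5C12 recognises another protein that gathers at contacts. Secondary-only controls wouldn't reveal this, but to create a false enrichment the other protein would have to supply a substantial share of the signal and also concentrate at beads. Nothing you describe points to that, and being made in-house doesn't make an antibody less specific. If it hasn't been validated for staining, a knockdown or knockout sample would check it. Uniform nonspecific staining would only pull the ratio towards one.

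Geometry also matters, because a cup can put more membrane into a pixel than flat cortex does, while optical blur dilutes a thin bright rim with its surroundings. A 4-micron bead is well resolved, so these effects should be modest in optical sections with comparably oriented regions. They would matter mainly for a ratio barely above one. The beads aren't fluorescent, and your single-stain controls cover bleed-through from the bright actin cup.

I would expect the ratio to be a reasonable, approximate measure of actual local enrichment, near one without recruitment and clearly above one with it. Strong enrichment will probably be somewhat understated by blur and residual background. Go ahead as planned, and report it as fold enrichment of alpha-synuclein immunofluorescence over adjacent cortex at each feeding time.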